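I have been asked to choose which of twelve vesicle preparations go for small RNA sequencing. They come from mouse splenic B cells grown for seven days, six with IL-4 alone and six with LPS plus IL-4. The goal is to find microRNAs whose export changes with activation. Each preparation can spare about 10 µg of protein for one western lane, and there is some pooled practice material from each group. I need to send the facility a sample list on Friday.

Most people would blot for CD81, since B cells express it, and submit the positives. That could cost me my whole baseline group. The tetraspanins detectable in these vesicles depend on the stimulus. After IL-4 alone, CD9 shows reliably, while CD81 and CD63 do not. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. I would be discarding usable controls and leaving the microRNA comparison with little to compare.

So all twelve get CD9. The evidence for this pattern is limited and qualitative, so I will first try the antibody on both practice pools. Then I will run 10 µg per lane, non-reduced, alongside cell lysate and identically processed cell-free medium, because serum can supply CD9. After checking Ponceau, I will cut near 50 kDa and probe CD9 below and calnexin above.

A sample makes the list if its CD9 clearly exceeds the medium control and it lacks the calnexin seen in lysate. Passing does not guarantee a good library, so the RNA still needs its own checks.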